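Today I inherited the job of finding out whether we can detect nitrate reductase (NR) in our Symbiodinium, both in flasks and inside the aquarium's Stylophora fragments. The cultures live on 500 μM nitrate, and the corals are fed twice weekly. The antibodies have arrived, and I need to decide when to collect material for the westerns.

NR accumulates in these algae when nitrate returns after starvation, whereas steady growth on nitrate can leave it invisible. If I simply harvested our stocks, a blank would tell me neither that the assay had failed nor that the cells weren't using nitrate. My schedule has to create that transition.

I'll put aside a replete sample and move at least three exponential cultures into nitrogen-free medium. After four days I'll take the depleted baseline and divide each three ways, into 500 μM nitrate, 500 μM ammonium and continued starvation. The nitrate flasks must be free of ammonium, since an equal mixture could erase most of the response. Everything goes under about 150 μmol photons/m²/s, with harvests at three and six hours. I'll extract straight away, as the protein is lost within hours without nitrate. Our strain is untested, so I'll pilot both intervals first.

The corals need two weeks unfed, then 24 hours in nitrogen-depleted seawater, then 50 μM nitrate. I'll sample at zero, three and six hours, expecting at best a weak band at three that fades by six. Freshly isolating the symbionts should strengthen it. Unenriched seawater can also produce a band, so I can't treat it as a negative control. The evidence in corals is thin, and I'll have to see whether enrichment makes a difference in ours.

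Each gel gets purified plant NR and induced culture extract. A blank standard sends me back to the blotting procedure. A good standard with blank induced cells sends me to induction, extraction and antibody recognition. I'll report background-corrected signal near 110 kDa over cytochrome f near 32 kDa, and verify the band by peptide competition.

I won't check induction by qPCR, because transcripts often stay flat. Any claim about assimilation must wait for activity or isotope data.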